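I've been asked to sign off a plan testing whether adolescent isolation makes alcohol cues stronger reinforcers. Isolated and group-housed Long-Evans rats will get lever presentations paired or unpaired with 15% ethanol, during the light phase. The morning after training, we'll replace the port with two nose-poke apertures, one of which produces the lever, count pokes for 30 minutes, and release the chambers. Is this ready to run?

I pause at the fact that the rats must meet a device, learn what it does and show how much they want the outcome, all in one sitting. Whenever value is read through a response still being acquired, a low score can mean either that the outcome is worthless or that the behaviour hasn't caught up.

Here poking is that response and the lever is the outcome. Both housing groups could divide their pokes evenly, and we'd dismiss isolation before either had shown a preference to compare.

With ethanol cues, a first test can miss reinforcement that appears only in some later sessions, sometimes only in sign-trackers, the rats that engage the lever in training. This comes from one laboratory, and food cues elsewhere commonly work in one session, so we need to check our own timing. I could add brief habituation, but exploration is an unproven explanation, and habituated rats can still show nothing at first.

I'll send the plan back with a request for four daily unrewarded tests, each lasting 30 minutes from the first active poke. We'll identify sign-trackers beforehand and compare them with the other paired rats. Within each housing condition, I'll take active minus inactive pokes in paired rats, subtract the same difference in unpaired rats, and follow that estimate across all four sessions, using planned, corrected comparisons.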